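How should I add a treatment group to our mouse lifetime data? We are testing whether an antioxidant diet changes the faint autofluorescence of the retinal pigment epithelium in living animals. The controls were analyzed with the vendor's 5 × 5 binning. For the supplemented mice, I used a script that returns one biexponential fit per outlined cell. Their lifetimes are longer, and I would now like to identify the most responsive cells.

Your script could explain that increase. Pooling dim retinal photons by cell tends to lengthen fitted lifetimes, possibly by revealing the slow tail. Findings differ among labs, so check this in your mice by processing the same files both ways and subtracting. Repeat with thinned counts and another estimator, because both can affect the gap.

Then compare diets using one pipeline. Compare cells using phasor coordinates, the photon-weighted averages of cos(ωt) and sin(ωt), where t is arrival time and ω is 2π times the pulse rate. Individual fitted components remain unreliable after pooling.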